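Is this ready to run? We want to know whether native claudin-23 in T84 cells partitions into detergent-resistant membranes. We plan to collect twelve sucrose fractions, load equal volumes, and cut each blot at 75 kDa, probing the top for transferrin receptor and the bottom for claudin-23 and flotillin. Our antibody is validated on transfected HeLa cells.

**Best answer:** Not yet, because part of your sample is excluded before you examine it. When a boundary is set from typical cases, unusual ones vanish, and "never tested" gets read as "not there". Brain imagers meet this when EEG equipment darkens part of an MRI scan. Software discards the dim cortex, which then seems inactive.

Your cut does what that software does. Any claudin-23 above it never meets its antibody, so you could call a fraction negative when it holds plenty.

Transfected cells don't establish where a native claudin runs. Claudin-23 appears at 32 kDa in transfected HeLa, but around 130 kDa in T84, probably because it forms an oligomer that survives SDS. Evidence is limited, so confirm this with your preparation. First blot T84 lysates from two independent knockdowns and a non-silencing control, imaging everything from 15 to 250 kDa. Accept the bands that weaken in both knockdowns. Then follow those across the gradient on intact membranes, and put your fraction markers on a duplicate blot.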